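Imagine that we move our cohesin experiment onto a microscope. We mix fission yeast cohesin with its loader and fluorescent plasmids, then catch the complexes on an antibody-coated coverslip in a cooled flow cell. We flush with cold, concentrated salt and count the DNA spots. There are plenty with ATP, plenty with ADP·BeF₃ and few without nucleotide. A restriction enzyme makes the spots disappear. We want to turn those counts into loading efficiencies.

What does a spot actually tell you? It tells you that protein surrounds a DNA circle, but it does not tell you which opening the DNA runs through. Before hydrolysis, the loader and Smc3 form a channel around DNA that has yet to enter the main ring. Salt loosens their grip, but in the cold the channel stays closed. Cut the DNA and it slides out, exactly as it would from a loaded ring. Seeing single molecules does nothing to resolve this, and you could wrongly conclude that hydrolysis is optional.

What separates the states is a long stay in warm salt. The intermediate lets go, and cohesin loaded through hydrolysis mostly holds on.

So prepare two matched flow cells per reaction. Stop the reaction in cold 750 mM NaCl and capture at 4°C, with no nucleotide or analog in any buffer from then on. Wash cold, once with 750 mM salt and three times with 500 mM, and count the spots. Now comes the essential part. Keep one cell at 32°C for sixty minutes in 500 mM salt, while its partner stays cold in the same buffer. Collect the outflow, wash both with cold high salt, rinse at about 100 mM and count again.

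Normalize the counts to imaged area and DNA input, and compare them with the no-nucleotide background. The warm count gives relative completed loading, and the cold count gives all salt-resistant entrapment. Their difference reflects the intermediate plus any loaded complexes you lost.

Spots can vanish for other reasons, of course. Check for bleaching, make sure cohesin stays on the glass, and look for intact circles in the outflow. Then cut the survivors to confirm that they are held topologically.

Finally, these conditions were established on beads. On your microscope, sample several times and choose one where the analog count has settled while the ATP spots remain.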